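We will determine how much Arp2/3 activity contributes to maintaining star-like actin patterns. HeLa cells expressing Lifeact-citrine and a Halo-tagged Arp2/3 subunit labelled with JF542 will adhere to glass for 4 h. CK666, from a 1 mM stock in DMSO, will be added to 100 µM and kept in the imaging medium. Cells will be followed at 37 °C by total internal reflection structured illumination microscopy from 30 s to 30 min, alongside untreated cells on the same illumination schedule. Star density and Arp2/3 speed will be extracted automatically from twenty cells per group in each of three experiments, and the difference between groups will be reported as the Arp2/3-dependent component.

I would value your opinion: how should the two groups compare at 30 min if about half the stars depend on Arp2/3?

Let's follow a cell through the addition. It has spent four hours spreading on glass, and then we take CK666 from 1 mM to 100 µM. That is a tenfold dilution, so the cell is suddenly in 10% DMSO, while its comparison cell receives none.

Would the solvent matter? At 0.1–0.2% we would expect little effect, but 10% is about 1.4 M, added to medium of roughly 0.3 osmolar. Within seconds, water leaves and the cell shrinks. DMSO then enters and the volume recovers, so our earliest frames record an osmotic disturbance. For the rest of the half hour, the cell sits at 37 °C in a cryopreservation-strength solvent that alters membranes and actin organization. We should expect cortical rearrangement, retraction and probably some blebbing or rounding. If the basal membrane lifts by even a hundred nanometres or so, stars will also dim in the evanescent field, and the software may score them as lost. These effects could easily match or exceed the halving we hope to measure.

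We might also worry about thirty minutes of structured illumination. The matched schedule reasonably covers ordinary bleaching and light damage, and any extra sensitivity in treated cells is likely to be secondary to the solvent exposure.

So at 30 min we should not expect a clean 50% difference. The treated cells will probably lose more than half their detectable stars and show disturbed, probably slower, Arp2/3 movement, and the difference cannot be called Arp2/3-dependent. A 10% vehicle control would reveal the damage but would still leave us studying injured cells. We should make a 50–100 mM stock, giving 0.1–0.2% DMSO, and match that in the controls, ideally including inactive CK689. Then, if dependent stars turn over within 30 min, treated cells should have about half the control density, although Arp2/3 speed need not fall in proportion.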